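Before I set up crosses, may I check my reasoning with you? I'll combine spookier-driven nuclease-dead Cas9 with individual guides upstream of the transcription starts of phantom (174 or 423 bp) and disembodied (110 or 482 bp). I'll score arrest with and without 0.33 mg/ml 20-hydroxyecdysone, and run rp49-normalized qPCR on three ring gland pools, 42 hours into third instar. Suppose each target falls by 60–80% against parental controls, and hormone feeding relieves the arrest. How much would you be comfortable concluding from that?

Your two readouts do complementary jobs: qPCR shows that the intended transcript falls, and rescue ties the arrest to hormone shortage. One alternative is that residual Cas9 cutting mutates the promoters and mimics interference. Standard dCas9, however, has both nuclease domains disabled by D10A and H840A. To remove 60–80% of the transcript, cutting would have to damage a large share of the copies in a polyploid gland, and small indels at four different upstream sites would each have to cripple expression. With the correct stock, that isn't a credible explanation.

A second possibility is that dCas9 simply makes the gland sick, which hormone feeding would also rescue. Your dCas9 parent tests this, provided it expresses the protein in the gland. If it develops normally, you would need separate guides each to cause unrelated gland damage while lowering their intended targets. Agreement between two guides per gene makes that unlikely.

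Timing deserves a little more weight. Both transcripts rise late in third instar, and ecdysone feeds back on its own synthesis, so hormone-deficient larvae may lag behind controls at 42 hours. That could contribute appreciably to the measured fall, but it would be a consequence of the initial knockdown and wouldn't explain why these guides cause hormone deficiency in the first place. Measuring both genes in every cDNA sample will show how much further the targeted one falls.

I'd be comfortable concluding that gland-directed dCas9 represses phantom and disembodied enough to cause developmental arrest through ecdysteroid deficiency, and I'd set up the crosses. Report the 60–80% as the reduction in steady-state ring gland RNA at that time point. I wouldn't treat the animals as nulls, or infer a general rule about guide distance from these four positions.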